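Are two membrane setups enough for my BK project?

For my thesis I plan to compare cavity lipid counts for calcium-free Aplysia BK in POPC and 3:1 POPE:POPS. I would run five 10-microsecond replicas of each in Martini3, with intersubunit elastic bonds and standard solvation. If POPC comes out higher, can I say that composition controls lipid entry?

You could say so only for a wet pore. Yours will stay hydrated, whereas the atomistic one usually dewets, and excluding water boosts lipid entry while practically wiping out the membrane difference.

Your best shot at the dewetted state is a dry twin of each system. Delete cavity water and keep it out with a repulsive flat-bottomed sphere, starting at 1.1 nm radius. Restrain the backbone identically in both twins. Forced drying might hide a real preference, so run all four conditions and report the wet and dry comparisons separately.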